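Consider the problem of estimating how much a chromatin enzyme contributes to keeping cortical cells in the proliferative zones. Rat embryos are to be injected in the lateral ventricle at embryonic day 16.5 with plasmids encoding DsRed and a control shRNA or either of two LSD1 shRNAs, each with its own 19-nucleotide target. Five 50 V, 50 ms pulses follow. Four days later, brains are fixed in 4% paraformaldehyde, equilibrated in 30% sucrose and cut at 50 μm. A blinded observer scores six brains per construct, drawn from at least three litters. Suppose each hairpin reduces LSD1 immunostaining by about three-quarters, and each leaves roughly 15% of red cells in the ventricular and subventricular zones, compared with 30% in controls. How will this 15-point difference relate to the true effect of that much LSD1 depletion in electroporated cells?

I'm counting where red cells sit, so I ask what could halve their share in the proliferative zones if LSD1 did nothing. A hairpin could silence a partly matching gene that progenitors need. But two different target sequences should have largely different unintended targets, and both would have to produce the same direction and size of effect by accident. With equal knockdown giving equal phenotypes, I find that unlikely. The control shares the electroporation and hairpin burden, and nonspecific impairment of migration would leave more cells near the ventricle, the opposite of this result.

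Could progenitors still be there but invisible? Division dilutes the plasmid, so some may fade. To create this gap, though, knockdown would have to hide over half of the deep red cells. DsRed is stable over four days, and any fading should affect the more proliferative controls most, slightly narrowing the difference.

If LSD1 were irrelevant, I'd expect both hairpins near 30%, or one departing alone. I therefore take the 15 points as a reasonable estimate, within sampling error, of what roughly 75% depletion does: it about halves the share of electroporated cells remaining in these zones at four days.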